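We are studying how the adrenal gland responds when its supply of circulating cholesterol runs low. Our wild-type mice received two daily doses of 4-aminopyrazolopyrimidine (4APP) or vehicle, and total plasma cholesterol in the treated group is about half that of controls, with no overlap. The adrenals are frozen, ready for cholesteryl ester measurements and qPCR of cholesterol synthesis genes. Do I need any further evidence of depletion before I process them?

You can go ahead. Your question concerns cholesterol supply, and you have measured that supply directly.

Further validation matters when 4APP is used to test the role of oxidized LDL. In that setting, the remaining particles can become more heavily oxidized, keeping the oxidized total steady even as cholesterol falls. Such a change would not put the missing cholesterol back into your animals' plasma, so it does not undermine your check.

Confirm that the readings lie within the standard curve and that both groups were bled under the same feeding conditions. If plasma remains, the usual HDL and LDL/VLDL split is worth reporting, because mouse adrenals draw heavily on HDL.

Then process treated and control glands together. Normalize cholesteryl ester to tissue protein, use reference genes that are stable under treatment, and plot each outcome against the animal's plasma cholesterol. Report body weights and collection times too, since stress affects adrenal stores. You can describe the intervention as having roughly halved circulating cholesterol.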